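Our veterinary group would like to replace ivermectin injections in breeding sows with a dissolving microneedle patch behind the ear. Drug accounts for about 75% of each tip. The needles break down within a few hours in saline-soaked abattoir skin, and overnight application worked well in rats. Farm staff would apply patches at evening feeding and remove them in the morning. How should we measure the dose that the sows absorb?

First find out how long a living sow must wear the patch. Ivermectin barely dissolves in water, and tips packed with it may stay attached for days in thick skin that does not sweat. Soaked skin and rats can both hide this, so your staff might discard almost the entire dose each morning. The concern rests on limited minipig evidence and needs checking in sows.

Compare overnight wear with 24, 48 and 96 hours under the intended covering. Look for remaining tips under a microscope, and measure drug on patches, coverings and skin swabs. Confirm penetration by imaging if practical.

Take blood just before and shortly after removal, each day for a week, and weekly thereafter. Include an intravenous reference. The absorbed fraction is the area under the plasma curve per unit of loaded dose, divided by the corresponding intravenous value. Drug missing from the patch only sets an upper limit.

Use the briefest well-tolerated application after which tips are absent, residues have plateaued and blood levels are sustained. If that is impractical on farms, consider tips that separate faster.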